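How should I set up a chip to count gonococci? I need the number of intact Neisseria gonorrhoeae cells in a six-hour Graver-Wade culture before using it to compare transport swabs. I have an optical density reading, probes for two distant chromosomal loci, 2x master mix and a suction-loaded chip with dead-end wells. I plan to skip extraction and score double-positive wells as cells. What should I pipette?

**Best answer:** Load the cells alone, diluted in fresh Graver-Wade to about 0.1 per well, only partly filling the wells. Next draw in PCR mix concentrated enough to finish near 1x, then seal immediately with oil.

PCR reagents can lyse gonococci, so ordinary premixing lets their DNA scatter and costs you cells. Adding cells last and hurrying only shortens that exposure. A cell that bursts after confinement leaves both targets in one well and still counts. The gain over very fast premixing is not established, so run a premixed aliquot alongside.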